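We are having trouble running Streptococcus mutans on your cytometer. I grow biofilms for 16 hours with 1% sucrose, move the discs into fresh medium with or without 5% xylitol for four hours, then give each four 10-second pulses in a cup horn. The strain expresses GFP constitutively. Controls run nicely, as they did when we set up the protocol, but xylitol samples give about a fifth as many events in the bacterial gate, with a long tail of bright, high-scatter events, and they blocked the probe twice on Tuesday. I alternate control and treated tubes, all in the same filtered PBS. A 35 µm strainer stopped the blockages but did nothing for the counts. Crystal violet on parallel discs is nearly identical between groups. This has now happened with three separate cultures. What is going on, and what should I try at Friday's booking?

Most likely your xylitol biofilms are dispersing less completely. Xylitol stress can toughen an established S. mutans biofilm within four hours, apparently by inducing GbpC, a surface lectin that binds cells to matrix glucan, so a routine set up on controls falls short. Bright, high-scatter events and blockages suggest clumps, which count once or get strained out, while matching crystal violet argues against a fivefold biomass loss.

Before Friday, examine both unstrained suspensions by fluorescence microscopy and check the discs for leftover biofilm. Try 4, 8, 12 and 16 pulses with cooling, then give both groups the shortest treatment where single-cell counts plateau even in the xylitol samples, checking damage in both with propidium iodide. If clumps persist, pretreat both with dextranase, plus mutanase if available, to loosen the glucan. Long chains need sonication instead.

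On Friday, bring that series, add counting beads and keep the strainer. If well-dispersed samples still count low, check for dim GFP with a red DNA stain, or compare whole-biofilm totals by qPCR.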